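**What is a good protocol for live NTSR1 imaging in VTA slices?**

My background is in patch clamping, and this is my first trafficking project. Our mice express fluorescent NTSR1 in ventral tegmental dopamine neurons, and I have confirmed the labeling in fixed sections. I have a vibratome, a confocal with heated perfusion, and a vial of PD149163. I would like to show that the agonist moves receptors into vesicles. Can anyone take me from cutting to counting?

**Best answer**

The key departure from your patching routine is to keep slices in the reversible antagonist SR48692 until you image them. Slicing likely liberates native peptide, so ordinary recovery can leave you with extra baseline puncta and less surface receptor to internalize. Carryover sounds worrying, but 10 μM PD149163 still gives a clear response.

1. Prepare carbogenated cutting solution with (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂. Section at 250 μm and 4 °C.
2. Warm the slices in that solution at 33 °C for 30 minutes, then keep them at room temperature. **Have 1 μM SR48692 present for the whole holding period.** Starting it during warming is sensible, though the best timing is unknown.
3. When ready to image, place one slice in drug-free, carbogenated ACSF at 31–34 °C. Use (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
4. Record a baseline z-stack, wash in 10 μM PD149163, and repeat the stack every 15 minutes for an hour.
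5. Count vesicle-sized puncta relative to that slice's baseline, which will not be zero. Expect divergence from controls by 15–30 minutes. Extend the washout if membranes label well but respond slowly.
6. After each experiment, clean anything that touched antagonist with 70% ethanol followed by water, and swap out parts that touched agonist.

For controls, leave some slices untreated and keep others in antagonist continuously. Neither group should gain puncta. Also try agonist on slices that were never pretreated, because the evidence for the benefit is slim and peptide release is an inference.

Lingering antagonist could skew potency, onset and low-dose measurements. Revalidate if you switch receptors, too, since antagonist does not correct the slicing-induced redistribution of delta opioid receptors, which calls for silencing activity by ion substitution.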